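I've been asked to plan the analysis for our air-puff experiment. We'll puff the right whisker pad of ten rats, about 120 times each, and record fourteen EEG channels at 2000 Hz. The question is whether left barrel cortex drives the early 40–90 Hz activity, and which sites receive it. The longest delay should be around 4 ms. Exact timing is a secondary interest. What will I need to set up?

My first instinct is to hand every trial to one General Linear Kalman Filter. But at this rate, with the usual constants, that joint fit won't distinguish the real driver from the second strongest site. It can still track the signals beautifully, so I'd get no warning. Probably it overfits the many lags, although nearly redundant lags and trials could be destabilizing the update instead.

I don't have to settle that, because fitting trials separately works either way. I need 0.004 s × 2000 Hz = 8 lags, and 0.02 for both adaptation constants. I'll run the filter once per puff, turn each set of coefficients into squared partial directed coherence, and only then average within each rat. Outflow at 40–90 Hz will give me the driver, and its individual connections will give me the targets.

The price is slower adaptation, so I should compare peak latency with known barrel cortex physiology. Were timing crucial, I'd antialias, downsample to 500 Hz and fit jointly with two lags and constants of 0.02–0.05. Since it's secondary, I'm keeping 2000 Hz and fitting puff by puff.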